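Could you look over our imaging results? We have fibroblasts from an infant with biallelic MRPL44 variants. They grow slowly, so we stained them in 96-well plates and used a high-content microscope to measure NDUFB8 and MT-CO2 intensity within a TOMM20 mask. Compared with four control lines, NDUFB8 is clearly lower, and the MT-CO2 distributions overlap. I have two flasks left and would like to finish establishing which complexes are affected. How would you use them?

Expand those flasks for enzyme assays, because complex IV is still undetermined. With a faulty mitoribosome, cells can hold a normal amount of MT-CO2 while losing other complex IV subunits and activity. A microscope reports that retained protein just as a blot does, so imaging more cells will not resolve this.

1. Give most of the material to spectrophotometric respiratory chain assays. Complex IV activity below the laboratory's reference range means deficiency, whatever the staining shows.
2. Seed one more plate and stain for nuclear-encoded COX4 in its own channel or wells. Keep TOMM20 for the mask, and never normalize to COX4, since it may fall.
3. Compare independent cultures with your four controls. COX4 that is repeatedly below their range indicates reduced complex IV abundance.
4. Describe the complex as unaffected in these cells only if activity and several subunits are normal.

Preserved MT-CO2 is documented in very few patients, and COX4 may not always be more sensitive, which is why activity gets priority. Meanwhile, avoid labeling this an isolated complex I defect.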